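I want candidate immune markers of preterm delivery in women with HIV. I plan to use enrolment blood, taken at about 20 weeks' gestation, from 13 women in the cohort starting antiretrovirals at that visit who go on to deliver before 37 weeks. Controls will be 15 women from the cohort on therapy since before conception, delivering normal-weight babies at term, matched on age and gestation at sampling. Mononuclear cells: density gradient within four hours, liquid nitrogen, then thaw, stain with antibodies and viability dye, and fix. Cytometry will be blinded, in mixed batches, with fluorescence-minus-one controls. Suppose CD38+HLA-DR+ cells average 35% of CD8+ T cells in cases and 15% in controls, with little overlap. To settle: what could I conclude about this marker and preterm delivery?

I could not conclude that this marker is associated with preterm delivery independently of treatment. Every case is sampled before therapy has taken effect and is probably viraemic, whereas every control has had months or years of therapy and is probably suppressed. HIV replication strongly drives CD38 and HLA-DR expression on CD8+ T cells, and 35% versus 15% is roughly what untreated and treated women would show even if all delivered at term. Blinding and mixed batches cannot remove this, and adjustment cannot separate treatment from outcome when they coincide completely. I should instead select term controls who also started therapy at enrolment, matched on baseline viral load and CD4 count.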